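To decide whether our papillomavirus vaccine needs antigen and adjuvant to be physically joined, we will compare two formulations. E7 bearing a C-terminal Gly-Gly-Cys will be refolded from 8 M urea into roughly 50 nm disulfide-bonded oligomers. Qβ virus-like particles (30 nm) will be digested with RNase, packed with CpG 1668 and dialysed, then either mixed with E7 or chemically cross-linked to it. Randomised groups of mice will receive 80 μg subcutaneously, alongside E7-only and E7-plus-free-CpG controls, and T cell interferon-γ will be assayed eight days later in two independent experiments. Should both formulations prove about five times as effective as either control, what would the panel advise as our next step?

The panel would advise advancing the simple mixture to an E7-expressing tumour challenge, keeping the cross-linked vaccine as a comparator. Matching fivefold gains in two experiments would indicate that chemical coupling is unnecessary for this response, and the free-CpG control shows that the particle-packaged adjuvant provides the advantage. This makes sense because both components are sized to drain through lymphatics and reach the same dendritic cells. They might associate spontaneously in the vial, but that would not alter the decision, since mixing would still suffice. Tumour growth and survival should now establish whether the interferon-γ response protects, with E7 oligomer size held consistent between batches.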